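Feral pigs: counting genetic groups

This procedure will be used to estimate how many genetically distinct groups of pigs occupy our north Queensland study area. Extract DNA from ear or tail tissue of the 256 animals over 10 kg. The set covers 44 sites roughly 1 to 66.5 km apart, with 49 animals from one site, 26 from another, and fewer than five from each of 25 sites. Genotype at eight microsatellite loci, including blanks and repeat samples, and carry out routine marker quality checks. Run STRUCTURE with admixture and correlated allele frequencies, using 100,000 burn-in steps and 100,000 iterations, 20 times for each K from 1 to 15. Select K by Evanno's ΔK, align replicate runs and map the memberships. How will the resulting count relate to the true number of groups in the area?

Consider how a pig comes to carry the genotype you sample. A sow spends her days near water, cover and female relatives, while boars range farther and occasionally breed in neighbouring groups. Capture and tissue handling do not change that inherited record. Across 66.5 km, however, the record is likely to be nested, with families inside local breeding groups inside broader lineages.

That matters because ΔK finds the sharpest bend in the likelihood curve, which usually marks the strongest division. It often selects two even when further real groups exist, and it cannot evaluate one. It only takes one split being clearly stronger than the rest to hide the finer ones, which is quite likely here. Twenty runs can agree closely on that same coarse answer.

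Your sampling pushes the same way. Two sites supply 75 of the 256 pigs, so their allele frequencies are well defined, while a distinct group represented by three or four pigs at eight loci will probably be absorbed into another or appear admixed. Relatives caught together, or gradual change with distance, could create extra clusters. Excluding piglets reduces the family effect, though, and such clusters are more likely to appear at higher K than to offset the undercount.

I would expect the count to be too low if several groups are present, quite possibly coming out at two. Report it as the uppermost level of structure. Inspect the likelihoods, including K = 1, rerun STRUCTURE within each main cluster, and repeat with the two large sites thinned and close relatives removed. Compare the result with estimators designed for uneven sampling, such as MedMeaK and MaxMeaK, and accept finer groups where they persist and make geographic sense.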